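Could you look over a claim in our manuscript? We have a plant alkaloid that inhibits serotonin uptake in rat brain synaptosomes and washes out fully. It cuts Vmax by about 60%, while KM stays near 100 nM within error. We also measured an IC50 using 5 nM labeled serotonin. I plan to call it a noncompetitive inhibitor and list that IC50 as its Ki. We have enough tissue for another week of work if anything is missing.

Spend that week measuring IC50 at 5, 100 and 500 nM serotonin in the same preparations. Use full curves, linear uptake times and the preincubation from your saturation assay.

Your IC50 equals a single Ki only if potency is independent of substrate, and a KM that is unchanged within error cannot show that. Serotonin drives the transporter into its inward-facing state. If your alkaloid prefers that state, IC50 could drop roughly threefold while the accompanying KM decrease disappears in the noise. That figure has a narrow evidence base, so you need your own.

Divide the IC50 at 5 nM by the one at 500 nM and attach a confidence interval. A tight interval around 1 supports your wording. About 0.2 means competitive, about 20 means uncompetitive, and intermediate ratios suggest mixed binding.

Then fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, with θ = [S]/(KM + [S]), and report the apparent resting and saturated constants, Kic and Kiu. If you submit sooner, write "apparently noncompetitive" and say that potency may rise severalfold with serotonin.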